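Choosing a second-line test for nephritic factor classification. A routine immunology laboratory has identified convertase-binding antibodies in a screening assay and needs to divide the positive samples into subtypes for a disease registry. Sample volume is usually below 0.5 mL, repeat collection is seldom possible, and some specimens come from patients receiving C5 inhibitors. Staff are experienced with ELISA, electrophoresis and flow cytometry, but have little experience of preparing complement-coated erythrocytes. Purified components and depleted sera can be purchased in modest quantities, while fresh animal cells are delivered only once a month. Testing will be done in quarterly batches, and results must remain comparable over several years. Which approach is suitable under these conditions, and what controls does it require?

I would use a plate-based convertase stabilization assay with purified patient IgG, run without properdin and across a properdin titration. It suits your ELISA experience, needs no erythrocytes and uses reagents that can be frozen in bulk. Reading retained Bb also makes it independent of C5, which matters because eculizumab and ravulizumab copurify with IgG and can interfere with hemolytic assays.

Purify IgG from 100 to 150 µL on protein G spin columns, neutralize immediately and exchange into assay buffer. Assemble convertases on immobilized C3b with factors B and D in magnesium-containing buffer, adding a fixed IgG concentration, with properdin at zero, 0.5 to 4 µg/mL and preferably higher, in duplicate. Wash, allow decay and detect the remaining Bb. Start with 20 to 30 minutes of decay, then optimize each condition separately, since properdin itself stabilizes the convertase. Express retention relative to time zero and compare it with normal IgG under the same condition.

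Classify by the strength of stabilization. Properdin-inhibited antibodies work in serum only without properdin, yet can remain positive on a plate at one low concentration and look independent. Properdin reduces binding of both types, so support assignments by comparing the concentration that halves IgG binding with functionally typed references. It tends to be lower for inhibited antibodies, but there are no validated thresholds.

Every plate needs pooled normal IgG, known properdin-dependent, properdin-independent and properdin-inhibited positives, a weak positive and a no-IgG control. Include wells without factor B for each patient to reveal background binding. During validation, set cutoffs for each condition with at least 20 to 30 healthy donors, checking for outliers, check IgG preparations for properdin carryover, and confirm that normal and positive samples spiked with C5 inhibitor read correctly. Test separately for antibodies to factor B and C3b, which can also give a positive screen.

For comparability over years, freeze single-use calibrator and control aliquots at −80 °C, chart their results, overlap old and new reagent lots, and exchange samples annually with a reference laboratory. Report properdin-independent, properdin-dependent, properdin-inhibited or indeterminate activity, together with the numerical results and treatment. Binding without stabilization deserves its own category. Refer unclear samples for hemolytic testing with and without properdin.

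Properdin dependence is associated with C5 convertase stabilization but does not prove it. If the registry requires a C5NeF designation, send reserved IgG to a reference laboratory and declare any inhibitor. Immunofixation for C3 conversion is a useful backup, although it can miss properdin-dependent and properdin-inhibited factors.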